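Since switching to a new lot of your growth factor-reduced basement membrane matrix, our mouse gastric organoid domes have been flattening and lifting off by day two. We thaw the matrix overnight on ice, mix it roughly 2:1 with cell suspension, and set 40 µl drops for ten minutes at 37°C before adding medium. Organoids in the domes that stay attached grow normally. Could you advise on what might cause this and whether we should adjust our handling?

The likeliest cause is a lower protein concentration in the new lot, which would leave your 2:1 mixture too soft to hold a dome. Compare the two certificates of analysis, as lots below about 8 mg/ml tolerate little dilution. Remove as much supernatant as possible and resuspend the pellet in 80 to 100% matrix.

Incomplete gelling could also contribute. Prewarm the plates for at least an hour, reduce the drops to 20 to 25 µl, and let them set for 20 minutes at 37°C. Add warm medium slowly down the wall, since cold medium softens the gel. Use dry, tissue culture-treated wells, and swirl the thawed vial on ice before aliquoting so that it is evenly mixed.

To separate these causes, plate your usual mixture alongside nearly undiluted matrix, setting each for either 10 or 20 minutes, and include the old lot if any remains. By day two, rescue by undiluted matrix would point to concentration, while rescue by longer setting would point to gelling time.

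If even undiluted domes fail, send us both lot numbers, photographs and the condition of the shipment on arrival so we can look into a replacement. Meanwhile, you can collect the floating domes in cold medium, spin them down and re-embed the organoids.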